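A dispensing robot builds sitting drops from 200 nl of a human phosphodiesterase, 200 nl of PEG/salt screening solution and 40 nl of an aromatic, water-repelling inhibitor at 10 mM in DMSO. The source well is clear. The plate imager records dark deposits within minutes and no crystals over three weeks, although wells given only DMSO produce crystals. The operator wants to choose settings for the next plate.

Most people would dispense less inhibitor, but following the concentrations shows why that should wait. Each component starts at its stock concentration times its share of the volume. The stock's share is 40/440, giving 0.9 mM inhibitor in just 9% DMSO. Solubility can fall far more than elevenfold over this dilution, so the surplus precipitates and can prevent crystallization. Lowering the dose until it dissolves may sacrifice occupancy.

We therefore need a carrier that still works when diluted, as a surfactant probably does by forming micelles. Dissolve dry inhibitor to 10 mM in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 (all by volume) and 5 mM Tris-HCl pH 8.0. Keep the 40 nl addition, equivalent to 0.2 µl per 2 µl, and check that the robot delivers this viscous liquid accurately.

These proportions are empirical and only lightly supported. Dispense both stocks on one plate, each with protein-free and ligand-free wells. Deposits without protein implicate the inhibitor. Verify binding in any crystals by omit map.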